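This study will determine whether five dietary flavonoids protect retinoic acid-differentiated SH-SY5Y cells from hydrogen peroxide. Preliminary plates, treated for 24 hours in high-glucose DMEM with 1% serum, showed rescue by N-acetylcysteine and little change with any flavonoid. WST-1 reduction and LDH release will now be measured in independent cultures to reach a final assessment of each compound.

Medium will be a prespecified factor, because the preliminary conditions can leave protection undetected. The N-acetylcysteine result does not exclude this, as it protects in both planned media.

One day before exposure, cultures will be allocated to DMEM with 1% serum or to phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and no serum. Flavonoids and peroxide will be added simultaneously, since Neurobasal can reveal protection without prior dosing. The primary comparison will use peroxide concentrations producing equivalent injury.

For each readout and medium, percent protection will equal 100 × (flavonoid with peroxide − peroxide alone) / (vehicle − peroxide alone), with 95% confidence intervals. The model will include treatment, medium and their interaction, with culture as a block. Only the interaction will support a claim of medium dependence.

Because the supporting evidence involves a single responsive compound, carnosic acid, it will be included at 5 µM as a local check. Its failure in Neurobasal will prompt a review of stock quality and injury severity before negatives are interpreted. Every negative will be reported with its medium and injury level.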